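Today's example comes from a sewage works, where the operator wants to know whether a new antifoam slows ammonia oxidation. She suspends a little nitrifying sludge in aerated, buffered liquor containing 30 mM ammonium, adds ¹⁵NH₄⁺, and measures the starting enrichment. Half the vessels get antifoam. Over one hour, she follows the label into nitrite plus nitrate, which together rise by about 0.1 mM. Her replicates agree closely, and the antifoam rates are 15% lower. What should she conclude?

Before we trust a gap of that size, we ask whether the ammonium could have changed its labeling during the run. In lake water, with a micromolar pool and a day's incubation, it easily could. Organisms release ordinary ammonium, the tracer gets diluted, and whichever treatment recycles faster looks inhibited.

Now look at her pool. She has thirty millimolar, and she waits one hour. Sludge does regenerate ammonium, so let's be generous and suppose it releases as much as it oxidizes. That adds 0.1 to 30, lowering the labeled fraction by about a third of a percent. Even if that happened only with antifoam, it could come nowhere near explaining fifteen percent.

So she goes ahead in the ordinary way. She takes the slope of excess ¹⁵N in nitrite plus nitrate for each vessel, divides by ammonium's initial excess ¹⁵N fraction, and puts a confidence interval on the treatment difference. Provided it excludes zero, she can say that this dose slowed ammonia oxidation in her assay. The measurements she already has are sufficient.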